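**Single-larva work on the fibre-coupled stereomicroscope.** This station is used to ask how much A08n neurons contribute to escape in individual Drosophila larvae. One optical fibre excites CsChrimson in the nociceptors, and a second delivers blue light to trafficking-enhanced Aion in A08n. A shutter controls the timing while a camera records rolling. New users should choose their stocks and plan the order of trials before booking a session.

1. Choose the 5×UAS Aion stock, which gives enough expression for blue light to inhibit escape. The 20×UAS version impairs the behaviour before activation, a finding based on one behavioural readout, and closing the shutter does not make it a normal control.
2. Raise larvae lacking only Aion alongside yours, because they define the normal response.
3. Film both groups' responses before opening the blue shutter. If the Aion larvae respond less, try lower expression first.
4. Deliver 460 nm light, initially 0.08 mW/cm² for 30 s, and retest each larva against its own baseline.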